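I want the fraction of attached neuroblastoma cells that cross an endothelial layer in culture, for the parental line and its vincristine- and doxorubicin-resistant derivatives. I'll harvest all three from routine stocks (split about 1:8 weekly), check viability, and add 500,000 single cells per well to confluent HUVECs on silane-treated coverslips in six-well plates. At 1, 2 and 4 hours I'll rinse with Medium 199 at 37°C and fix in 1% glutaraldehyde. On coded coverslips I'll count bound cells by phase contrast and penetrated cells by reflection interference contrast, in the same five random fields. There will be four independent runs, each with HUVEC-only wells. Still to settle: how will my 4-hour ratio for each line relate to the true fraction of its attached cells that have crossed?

For each line, penetrated cells divided by all bound cells, above and below the monolayer, should be a good estimate of the true fraction of attached cells that have crossed at 4 hours. Both counts come from the same fields, so a line that simply adheres better will not appear more invasive.

Could division during the assay distort this? A weekly 1:8 split means three doublings in seven days, or roughly 56 hours each, giving about 5% growth in 4 hours. Even a 24-hour doubling time would give only about 12%, and differences between lines would be smaller still. Division also adds cells on both sides of the endothelium, so it largely cancels in the ratio. What remains should be smaller than ordinary counting variation, and no division blocker is needed.

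Pool the five fields on each coverslip, correct for any background in the HUVEC-only wells, and report each line's mean fraction and spread across the four runs.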